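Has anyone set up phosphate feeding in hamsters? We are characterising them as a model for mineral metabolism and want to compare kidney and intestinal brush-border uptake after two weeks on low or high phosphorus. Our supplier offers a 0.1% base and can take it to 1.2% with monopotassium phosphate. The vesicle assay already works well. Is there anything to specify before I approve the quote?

Ask for a mixture of dibasic and monobasic phosphate, with both diets adjusted to the same pH. Monopotassium phosphate alone would give the high group a few hundred millimoles of extra acid per kilogram of feed. Adding sodium or potassium chloride to the control would not reproduce that load.

A starting specification for pH 7.2 is 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Have both cations balanced, since this adds close to 2% potassium. On delivery, grind each diet, suspend them identically in water and confirm that the readings match. During feeding, keep schedules alike and monitor urine pH and blood bicarbonate. High phosphate should depress kidney uptake and increase urinary phosphate.

The intestine is where you could be misled. In rats, the surprising increase linked to acidic high-phosphate food has not appeared with pH-matched food. That evidence is slim, other labs' findings are mixed, and hamsters may differ. Order a small, cation-controlled batch of the supplier's version and test all three together. Attribute an increase to phosphate only if the blend produces it too.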